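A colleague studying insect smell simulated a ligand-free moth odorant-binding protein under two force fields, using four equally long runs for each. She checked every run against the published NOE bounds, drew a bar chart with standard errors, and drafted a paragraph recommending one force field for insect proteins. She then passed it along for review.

NOEs arise from whole populations of molecules, so judging runs singly can overstate disagreement. She should concatenate her replicates, compute R = ⟨distance^−p⟩^(−1/p), and average the excess over each bound, counting satisfied restraints as zero. Here p is 6 for windows much longer than tumbling, and otherwise 3. She should then inspect the largest excesses, since one misassigned residue could reverse her bars. Her standard errors exclude protein-to-protein variation, so the recommendation must await dozens of proteins and several metrics, modeled with force field as a fixed effect and protein as a random effect.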